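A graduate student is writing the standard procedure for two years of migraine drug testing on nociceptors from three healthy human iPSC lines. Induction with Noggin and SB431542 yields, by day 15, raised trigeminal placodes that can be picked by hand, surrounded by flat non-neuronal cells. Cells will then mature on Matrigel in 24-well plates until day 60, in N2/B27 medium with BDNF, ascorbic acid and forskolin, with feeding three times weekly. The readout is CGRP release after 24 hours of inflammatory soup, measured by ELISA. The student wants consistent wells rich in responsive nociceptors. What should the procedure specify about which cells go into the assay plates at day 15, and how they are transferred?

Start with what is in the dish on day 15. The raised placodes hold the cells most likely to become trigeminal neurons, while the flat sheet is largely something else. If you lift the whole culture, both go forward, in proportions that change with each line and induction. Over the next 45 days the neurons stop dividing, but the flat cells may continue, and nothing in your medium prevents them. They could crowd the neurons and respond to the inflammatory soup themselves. When you lift a placode out, however, you also cut it off from everything that sheet secretes or presents by contact. Does your medium replace that? It supports survival, but your ELISA needs neurons that adopt and keep a CGRP-producing identity, and sensory subtype often depends on outside cues.

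You could not tell from the ingredients whether the lost cues matter. Experimental testing supplies that answer, though so far in few lines: picked placodes generally mature into nociceptors lacking CGRP, and keeping the surrounding cells preserves both the peptide and its release by soup. The responsible signal remains unknown. Maturing a few picked wells beside mixed ones and comparing their release would show the effect. The flat cells are thus worth their complications. Counting and replating restrains crowding, and vehicle wells from the same suspension give you a matched comparison despite differences between inductions.

Specify gentle Accutase dissociation of the whole day 15 culture, replated together on Matrigel at about 200,000 cells/cm². Leaving the flat cells behind risks wells with little CGRP. Verify a soup response in each line before adopting the procedure.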